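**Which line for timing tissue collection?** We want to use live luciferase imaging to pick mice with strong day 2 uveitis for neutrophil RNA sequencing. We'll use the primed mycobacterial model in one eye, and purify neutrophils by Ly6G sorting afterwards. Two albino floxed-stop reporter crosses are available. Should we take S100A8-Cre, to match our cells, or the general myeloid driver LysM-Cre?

**Best answer:** You might fear that a broad driver would let macrophages into your sequencing, but your sort determines purity.

The real issue is that you're selecting on a local signal while the rest of the animal is still around it. Any such screen depends on the margin between target and backdrop. Having many labelled cells in the target doesn't guarantee a margin, because the label may be active in the backdrop too.

For you, the backdrop is facial skin and periocular tissue. S100A8-Cre mice give off light from exposed skin before induction, which is probably why an eye full of neutrophils doesn't consistently outshine its partner. You would reject well-inflamed animals and might select others on noise.

Take LysM-Cre. The comparison rests on little data, but this line shows a difference between eyes that peaks on your collection day. Dilate the pupils, cover ears and snout, and begin ten minutes after luciferin. Average three or four three-minute exposures, as repeats vary by about 15–20%. To allow for each session's background, use (injected eye − other eye) / head fur. Pick animals that clear baseline and sham values, and confirm their uveitis by optical coherence tomography.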